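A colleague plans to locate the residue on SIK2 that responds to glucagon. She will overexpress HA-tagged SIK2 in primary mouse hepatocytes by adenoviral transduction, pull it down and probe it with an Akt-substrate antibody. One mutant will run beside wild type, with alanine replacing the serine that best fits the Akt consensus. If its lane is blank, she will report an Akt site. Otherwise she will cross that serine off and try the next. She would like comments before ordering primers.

The rule for crossing off candidates has to change. On SIK2 overexpressed in these cells, the Akt-substrate antibody detects several sites. The glucagon-induced band survives single alanine substitutions and disappears when three or four sites are mutated together. She could work through her whole list, see a band every time and discard every real site. I recommend the following steps.

First, keep the chosen serine as a candidate when its mutant still gives a band. Add partial consensus matches too, since the antibody probably accepts PKA-type sites that lack the arginine five residues upstream.

Second, find the other responsive sites by mass spectrometry of SIK2 from glucagon-treated and untreated cells.

Third, confirm the candidates on endogenous SIK2, using site-specific antibodies validated against the matching alanine mutants. Overexpression can mislead here, because glucagon raises Ser587 phosphorylation on the overexpressed protein but gives no consistent rise on the endogenous one.

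Fourth, combine substitutions at the responsive sites, including triple and quadruple mutants. Blot these beside wild type and the single mutants, each with and without glucagon. Keep expression as close to the endogenous level as she can, since excess protein may let minor sites sustain the band.

Fifth, divide each phospho-signal by the total SIK2 recovered in that sample. Subtract the basal ratio from the stimulated ratio, and compare this difference across constructs. She is looking for a set of substitutions that brings it down to background.

The kinase needs its own experiment, because the name on the antibody does not identify it. On endogenous hepatocyte SIK2, this signal rises with glucagon but not with insulin, although insulin activates Akt. Inhibitors or knockouts, with known substrates as controls, can address that question.

She should drop the one-at-a-time elimination, prepare the mass spectrometry samples now and order primers for the combined mutants once the sites are mapped.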